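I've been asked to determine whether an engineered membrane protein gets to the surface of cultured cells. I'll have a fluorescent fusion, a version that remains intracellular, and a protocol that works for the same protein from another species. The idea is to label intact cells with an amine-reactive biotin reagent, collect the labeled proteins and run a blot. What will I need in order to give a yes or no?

A biotinylation band depends both on how much protein is at the surface and on how readily it reacts. I can't assume the second from another species. Fyn-tagged mouse TMC1 reaches the surface of PIEZO1-knockout HEK293T cells but labels faintly, unlike the human version. How far that carries to other systems is an open question, so my construct needs its own check.

I'll start by looking for free extracellular lysines in its predicted structure. If there's a same-species version with established surface expression, I'll see whether that labels.

Most of all, I need the intracellular version beside my construct in both the pulldown and confocal imaging. I'll add a plasma membrane marker and compute the Manders fraction of its signal that overlaps my protein. Overlap can't prove insertion, so that claim would take extracellular epitope staining of intact cells.

A clear difference in biotinylation means I keep the assay. No difference by either approach makes me suspect delivery. With a difference in imaging only, I'll keep the construct and test isolated plasma membranes for enrichment over the control.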